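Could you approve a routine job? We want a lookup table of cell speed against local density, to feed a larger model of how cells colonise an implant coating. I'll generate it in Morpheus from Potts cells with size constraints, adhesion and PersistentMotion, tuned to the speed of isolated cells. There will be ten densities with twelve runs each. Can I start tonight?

Your calibration takes place without obstacles, while your predictions concern obstacles almost entirely. A model can pass that calibration and still handle collisions in a way no real object could, since that behaviour was never tested.

In a collision, a propelled Potts cell has an option that living cells lack. Its pixels needn't remain attached, so it can cross a neighbour as fragments. Your table would then overstate movement in dense regions, and the larger model would inherit the error with no sign of its origin. Fragmentation is the likely reason that PersistentMotion can give rising speed with density where connected cells give falling speed.

Use tonight to make two tables, identical except that one uses ConnectivityConstraint. Keep images of the cell labels, look through the crowded ones, and record what fraction of cells are in several pieces at each density. Recheck your isolated-cell calibration under the constraint, because it refuses some moves, and retune and rerun if needed. If the extra speed goes away with the fragmentation, pass on only the table from connected cells.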